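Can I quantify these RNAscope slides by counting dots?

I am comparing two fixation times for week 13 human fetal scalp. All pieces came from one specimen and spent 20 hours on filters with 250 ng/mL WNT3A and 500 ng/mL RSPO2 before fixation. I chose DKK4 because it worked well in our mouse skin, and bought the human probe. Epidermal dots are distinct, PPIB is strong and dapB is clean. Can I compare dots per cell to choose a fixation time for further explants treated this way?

Your pieces received WNT3A and RSPO2 for 20 hours, which induces DKK4 in human fetal skin. Clear staining is therefore expected, and you can go ahead with ordinary dot counting.

Borrowing this marker from mouse causes trouble when human fetal skin is fixed without culture. There, DKK4 generally lies below in situ detection even in real placodes, so changing fixation would give you little to compare. Your treatment has supplied the target, and your controls support reading the dots as real signal.

Image both groups with identical settings and select comparable stretches of epidermis, avoiding folds and cut edges. Segment the cells, apply one detection threshold, and calculate mean dots per cell for each piece, preferably without knowing its fixation time. Check PPIB and dapB in the same way. Choose the time that gives the best signal above background while preserving morphology.

Because all pieces share a donor, confirm the choice on your next specimen. State the treatment in your figure legend so that readers know the counts describe stimulated explants.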